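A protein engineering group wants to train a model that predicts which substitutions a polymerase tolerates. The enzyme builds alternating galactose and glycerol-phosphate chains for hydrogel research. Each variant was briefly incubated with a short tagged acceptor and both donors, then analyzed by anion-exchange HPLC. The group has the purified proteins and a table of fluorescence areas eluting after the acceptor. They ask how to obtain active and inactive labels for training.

Assign the labels from a 25% polyacrylamide gel, because late peak area misses short products. The reason follows from how retention changes during extension.

Let adding galactose shorten retention by a, and let adding glycerol-phosphate lengthen it by b. As a rough description of short chains, n complete repeats give:

shift ≈ n × (b − a).

When a and b are similar, the shift is small even though the chain has gained n charges. Five or more repeats can remain near the acceptor peak. This approximation fails for longer chains, whose retention does increase with length. Late area therefore counts only chains that have outgrown the hidden range. Slow variants, and those that spread additions across many acceptors, would be labeled inactive, teaching the model that tolerated substitutions abolish function.

A gel adds separation by sieving, which leads to this procedure.

1. Make short standards through alternating single transfers with mutants having one working transferase domain, filtering out enzyme between steps. Verify that they separate from acceptor on the gel.
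2. React 25–50 nM enzyme with 50–250 µM acceptor and 5 mM of each donor. Choose the duration from a wild-type time course. Low enzyme limits chains started without acceptor.
3. Include wild-type, no-enzyme, no-acceptor and single-donor controls.
4. Quench, add one volume of 2 M sucrose, and run each gel with an unreacted acceptor lane.
5. Image the tag, then apply Alcian blue and silver. Staining is established, while fluorescence should help with very short chains.
6. Label a variant active if its ladder or smear requires acceptor and differs from the acceptor and single-transfer bands.
7. Retest uncertain variants overnight with a hundredfold donor excess, looking for late polymer by HPLC. Leave unresolved cases out of training.

The cancellation is documented for one polymer family on one column type, so inject your standards to learn which lengths the existing table missed.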